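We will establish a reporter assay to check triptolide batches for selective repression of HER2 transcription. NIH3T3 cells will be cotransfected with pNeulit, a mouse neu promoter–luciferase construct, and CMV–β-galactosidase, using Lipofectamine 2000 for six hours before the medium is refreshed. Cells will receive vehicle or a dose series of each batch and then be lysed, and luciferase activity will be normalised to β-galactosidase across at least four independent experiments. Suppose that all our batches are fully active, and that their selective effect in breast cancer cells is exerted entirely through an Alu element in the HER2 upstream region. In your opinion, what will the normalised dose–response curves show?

The obvious expectation is that active triptolide will lower neu-driven luciferase more than CMV-driven β-galactosidase, giving a normalised curve that falls with dose and looks similar for every batch.

That requires the reporter to contain the sequence through which the selective effect operates. Mouse promoters often substitute well for human ones when the relevant elements are conserved, but Alu elements are specific to primates. Rodents have B1 repeats, which share an origin in 7SL RNA, but these inserted independently and are not copies of the human HER2 element. Under your assumption, the mouse neu construct lacks the only route to selective repression.

Triptolide will still act on these cells, because it inhibits the XPB subunit of TFIIH and thereby suppresses RNA polymerase II transcription generally. Both raw signals should fall as the dose rises, and normalisation will largely cancel this shared decline. The ratio may drift because luciferase turns over faster than β-galactosidase or because the promoters differ in general sensitivity, and it will become noisy at toxic doses. Such changes would not measure the Alu-dependent effect.

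To test the batches, use a human HER2 upstream fragment confirmed by sequencing to include the Alu element, alongside an otherwise identical construct with that element deleted. Run both in a human breast cancer line that shows the response, since NIH3T3 cells may also lack the necessary factors, and check a reference batch against endogenous HER2 mRNA.

As designed, the assay will give essentially flat normalised curves, apart from nonspecific drift, and fully active batches will appear to lack selective activity.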